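A control that quietly does some of what the treatment does will make the treatment look weak. Today's reading gave an example. Immune cells in collagen, with attractant added evenly everywhere, can still creep outward, possibly because the gel soaks some up and leaves a gradient. Using that as zero understates attraction, so direction is better judged against droplets containing no attractant.

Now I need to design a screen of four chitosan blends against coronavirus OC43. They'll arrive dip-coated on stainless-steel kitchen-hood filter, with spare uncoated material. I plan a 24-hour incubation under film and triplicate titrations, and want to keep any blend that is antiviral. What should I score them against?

The tempting blank is again one that merely looks neutral, and anything it contributes would come off every score. Bare filter is my evenly dosed gel; an empty plastic dish would be my attractant-free droplet. Without the dish, I could throw away all four blends while they were working.

The size is something I couldn't guess from the cells: wet steel filter can deplete recoverable OC43 by about 4.5 log on top of a day's decay. No reduction against steel therefore needn't mean no activity. I'll run three plastic dishes in step with the filters, identically inoculated and recovered. Since metal may contribute even on coated pieces, I'll also dry 75 µL on each surface for roughly three hours in the cabinet, check that steel now matches plastic, and score the blends there too.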